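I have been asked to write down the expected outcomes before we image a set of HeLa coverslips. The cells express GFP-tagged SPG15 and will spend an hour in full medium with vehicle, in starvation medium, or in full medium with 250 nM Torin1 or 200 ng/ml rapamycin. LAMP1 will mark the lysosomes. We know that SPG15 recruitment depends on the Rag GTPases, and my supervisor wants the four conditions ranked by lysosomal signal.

Three treatments lower mTORC1 activity, but I need to ask where each leaves the kinase. Starvation switches the Rags to their inactive state and releases mTORC1. With either drug, nutrients remain and inhibited mTORC1 gets trapped on lysosomes, where it may exclude other Rag partners. So I should expect the drugs neither to mimic starvation nor to be neutral because they act downstream.

My ranking is starvation highest, vehicle next, and both drugs lowest. Even the basal SPG15 puncta should largely disappear. I can't justify a precise fold change.

That means detecting a loss from an already dim signal. I'll amplify GFP with an antibody and define the floor with an hour of 100 nM wortmannin, since the complex also needs PI3P. I'll count puncta with one threshold, keep the empty cells, and divide each treated mean by its replicate's vehicle mean.

I'll also stain mTOR, which should disperse with starvation and stay punctate with the drugs. That pattern would fit competition, though I must still call it a hypothesis.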